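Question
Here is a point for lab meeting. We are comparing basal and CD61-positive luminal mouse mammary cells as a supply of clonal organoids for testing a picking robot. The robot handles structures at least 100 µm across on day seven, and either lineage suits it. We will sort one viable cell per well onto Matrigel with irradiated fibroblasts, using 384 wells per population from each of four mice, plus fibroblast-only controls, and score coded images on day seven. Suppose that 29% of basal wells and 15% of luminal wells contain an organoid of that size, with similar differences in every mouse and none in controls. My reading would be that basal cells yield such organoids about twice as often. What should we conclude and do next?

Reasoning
Twenty-nine over fifteen is about 1.9, or roughly 111 usable wells against 58 per plate. With 1,536 wells per population and a similar difference in all four mice, I cannot plausibly blame chance or one odd animal. What I need to settle is whether a positive well means what we need it to mean.

Each cell is first dissociated, stained and sorted, and one lineage may tolerate that worse. Some wells may also receive nothing. That would matter for a claim about intrinsic progenitor frequency, but our supply will pass through the same procedure, so those losses belong in the yield. Depositing one cell per well prevents neighbouring organoids from merging. An occasional doublet could slip through, though it would take a great many to explain fourteen percentage points.

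The cell then spends a week with fibroblasts. Could I be counting feeder clumps? The feeders are irradiated and produce no such structures alone, so that is unlikely. They might favour basal cells, but they are part of the production conditions, and I am not claiming the advantage would hold without them.

At scoring, the size threshold gives me the most pause. I know that luminal mammary cells tend to form hollow cysts, whereas basal cells often form denser structures. Equal diameters therefore need not mean equal cell numbers, and smaller or slower colonies go uncounted. That could distort a comparison of proliferation or stemness. Yet the robot needs exactly this diameter on exactly this day, and either lineage suits it. The threshold measures the product we want, and coded images guard against favouring one group.

I am confident, then, that the proposed reading holds. Under these conditions, a sorted basal cell yields an organoid of at least 100 µm on day seven about twice as often as a CD61-positive luminal cell. At lab meeting I would recommend using basal cells, allowing about three and a half wells for each organoid needed, and moving straight on to testing the robot.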